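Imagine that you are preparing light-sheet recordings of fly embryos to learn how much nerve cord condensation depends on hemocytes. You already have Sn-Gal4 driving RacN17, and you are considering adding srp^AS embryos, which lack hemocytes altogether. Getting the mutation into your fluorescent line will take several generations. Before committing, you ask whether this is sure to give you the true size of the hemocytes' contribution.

Add the hemocyte-free embryos, and treat them as the better test of dependence. But no, they are not sure to give you the true size. They avoid the gut herniation, yet they lose every hemocyte function at once. You cannot extract collagen's contribution from them, and you shouldn't assume that their estimate is unbiased.

Why bother, then? Think about what you would have otherwise. RacN17 leaves living, secreting cells packed into the head. Condensation can all but cease, while an embryo with no hemocytes still achieves some shortening. There is also qualitative evidence of herniated guts and deformed cords after trapping. We know that collagen assembly causes some of the added condensation defect. Whether the sharper collagen gradient does the harm, or a disturbed gut obstructs the cord, remains open. With the block alone, you could count all that added damage as a need for hemocytes.

So do the crosses, and then inspect the mutants. Look in the head as carefully as along the cord, because you must show that the cells are really gone. Next, mount roughly ten mutants, ten RacN17 embryos and ten controls, all of the same age. Record three things for each: where the hemocytes are, what fraction of its length the cord loses, and whether the gut or cord is damaged.

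Now put the blocked and cell-free results side by side. Do they agree? Then either serves for measuring shortening. Is the block more severe? Then use the mutants. Are the mutants more severe? Then search for cells that slipped past the block, a product reaching the cord from afar, or side effects of removal.

Don't throw away your Rac stock, because it correctly shows that hemocytes affect condensation. Use it when you ask whether cell dispersal or matrix placement matters. For today's question, make the cross and report what happens when all hemocyte functions are removed.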